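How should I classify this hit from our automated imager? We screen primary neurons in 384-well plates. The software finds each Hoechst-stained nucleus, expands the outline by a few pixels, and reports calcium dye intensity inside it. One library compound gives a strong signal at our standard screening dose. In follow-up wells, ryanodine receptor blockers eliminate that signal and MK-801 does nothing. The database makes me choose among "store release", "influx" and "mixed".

The natural first move is to add replicate wells and then select "store release". More wells would only sharpen a somatic measurement, though. An expanded nuclear outline samples the store-rich cell body and discards the dendrites, where NMDA receptors cluster. A mixed hit could give exactly your result.

Resegment the saved images first. Apply a fixed threshold to baseline frames to capture all cellular area, then subtract the cell bodies to obtain a neurite mask. Export background-corrected change over baseline for all three regions. If processes are out of focus, acquire new images, including NMDA wells to prove that every mask can detect a response.

Next, run a dilution series against MK-801, store blockers, both and neither, reading near one and five minutes. A single dose can hide MK-801 sensitivity.

Neurite imaging has not been validated as a replacement for measuring entry, so confirm with ten-minute ⁴⁵Ca uptake in larger wells, subtracting matched controls. Whole-well fluorescence drifts and is too insensitive to decide this. Choose "mixed" if MK-801 blocks evoked uptake, and leave the entry unassigned until you know.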